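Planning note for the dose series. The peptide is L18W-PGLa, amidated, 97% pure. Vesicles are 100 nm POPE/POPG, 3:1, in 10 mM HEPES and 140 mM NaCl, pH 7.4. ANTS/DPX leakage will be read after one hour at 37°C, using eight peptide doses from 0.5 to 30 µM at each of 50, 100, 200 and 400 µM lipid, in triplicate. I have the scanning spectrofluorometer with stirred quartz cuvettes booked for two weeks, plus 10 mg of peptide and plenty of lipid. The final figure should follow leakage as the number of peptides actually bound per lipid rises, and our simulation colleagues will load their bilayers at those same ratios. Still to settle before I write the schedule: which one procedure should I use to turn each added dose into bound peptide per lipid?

With four lipid concentrations, I could get binding from leakage alone. At each leakage level I would plot the required dose against lipid concentration, taking the slope as bound peptide per lipid and the intercept as free peptide. Simply using added peptide per lipid is harder to defend, since binding need not be complete in 140 mM salt, and my highest ratio is 0.6.

But those slopes are bound ratios only if equal loading gives equal leakage at every lipid concentration. Do I know that here? A cationic peptide neutralizes POPG, and poorly hydrated, POPE-rich membranes readily adhere and fuse. There is therefore a real risk that some leakage depends on vesicle contacts, which become more frequent as lipid rises. I could get respectable straight lines with the wrong slopes, and the simulations would inherit the error. Exposing that takes a binding measurement independent of leakage.

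The tryptophan offers one, because its emission shifts to shorter wavelengths on entering the membrane. I have a scanning instrument for two weeks, and 10 mg is roughly 5 µmol. Assuming 2 mL cuvettes and a mean dose of 10 µM, the 96 leakage samples use about 2 µmol, leaving enough. ANTS and DPX could interfere optically, so binding needs matched dye-free vesicles. Aggregates could distort spectra through scattering, but that is testable. Physical separation looks less attractive, since 100 nm vesicles pellet poorly and filters can adsorb peptide.

I will use tryptophan emission titration at matching concentrations, after one hour at 37°C, fitting blank-subtracted spectra as free and bound components, with the bound reference taken at lipid excess. Bound fraction times dose, divided by lipid, gives the ratio. I will correct for scattering losses using a nonbinding tryptophan standard, and check that the four leakage curves coincide on the bound axis before passing on a single set of ratios. I am fairly confident in this choice, though less so in its precision at 0.5 µM.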